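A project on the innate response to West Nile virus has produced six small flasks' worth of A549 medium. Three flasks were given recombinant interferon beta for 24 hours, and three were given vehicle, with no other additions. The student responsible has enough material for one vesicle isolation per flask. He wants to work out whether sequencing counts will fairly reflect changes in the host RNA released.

Most people would begin by precipitating the vesicles and comparing normalised counts. To see whether that works, write down what enters the library.

Let E be the amount of a given host RNA in the vesicle preparation, and T the total RNA in that preparation, both excluding virions. Suppose that virions add G of viral RNA and H of host RNA, of which h is the species of interest. Ignoring library bias, N reads give:

Expected count = N × (E + h) / (T + G + H).

In a flavivirus-infected culture, G consumes depth, while any h is indistinguishable from E. Deleting viral reads repairs neither problem. That is the reason for opening virions at 56°C in the presence of RNase A before precipitating infected medium.

Here the flasks received only interferon or vehicle, and neither generates virions. Thus G, H and h are all zero, and the expression becomes N × E / T, the relative abundance he wants. He should clarify, precipitate and extract all six samples alike, without heating, and run the standard differential analysis.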